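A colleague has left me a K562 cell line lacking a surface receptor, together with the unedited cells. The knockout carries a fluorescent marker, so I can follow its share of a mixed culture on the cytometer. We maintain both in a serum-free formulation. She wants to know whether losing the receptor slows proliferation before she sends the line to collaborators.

Our serum-free medium might conceal a cost. That can happen with malaria invasion knockouts, and although it may not carry over to K562, I can check directly. I'll supplement one base with either serum or our substitute, let each line settle into steady growth in each, and then run replicate 1:1 mixtures in parallel. With the cytometer checked on known mixtures, I'll record the knockout fraction p at every passage. The cost is minus the slope of ln[p/(1−p)] over time. She'll get both costs and a test of the time-by-medium interaction.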